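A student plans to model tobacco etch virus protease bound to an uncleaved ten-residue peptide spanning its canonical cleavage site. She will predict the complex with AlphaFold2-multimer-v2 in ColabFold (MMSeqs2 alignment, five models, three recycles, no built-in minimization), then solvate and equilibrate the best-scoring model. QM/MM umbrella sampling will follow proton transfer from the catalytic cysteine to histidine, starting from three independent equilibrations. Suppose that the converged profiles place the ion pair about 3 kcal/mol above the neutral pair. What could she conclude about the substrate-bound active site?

She could conclude that, in her model of the substrate-bound enzyme, the neutral Cys151 thiol and His46 imidazole predominate, while the thiolate–imidazolium pair is a minor but thermally accessible state. At room temperature, 3 kcal/mol corresponds to roughly one ion pair per 150 neutral pairs.

A misplaced peptide could alter this balance, but that is unlikely here. TEV protease has well-characterized peptide-bound crystal structures, and its canonical ENLYFQ↓S/G sequence binds as an extended strand, with specific pockets for Glu, Leu, Tyr and Gln fixing the register. This is a favourable case for prediction, and a quick overlay can confirm the pose. Minor clashes in the unminimized model should relax during normal preparation and equilibration.

The result therefore supports a mainly neutral Michaelis complex in which the cysteine must give up its proton before or during nucleophilic attack. If transfer comes first, it contributes about 3 kcal/mol to the overall acylation barrier. The exact value depends on the QM method, and the attack barrier itself would need a separate profile.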